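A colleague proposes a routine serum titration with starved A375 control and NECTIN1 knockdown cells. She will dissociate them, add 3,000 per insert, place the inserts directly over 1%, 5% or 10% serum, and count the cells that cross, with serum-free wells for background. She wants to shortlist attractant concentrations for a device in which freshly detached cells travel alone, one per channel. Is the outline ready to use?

Run the titration as written. Light seeding and an immediate gradient suit what she needs to learn.

The same choices would be a problem if she were asking whether NECTIN1 holds cells back through adhesion to their neighbours. Starved A375 controls that are sparse or newly plated migrate about as much as cells lacking NECTIN1. For that question, she would need to seed densely, let the cells settle without serum and verify junctions in the controls.

Her device, however, takes freshly detached cells and keeps each in its own channel. The relevant behaviour is therefore that of a lone cell soon after harvest. Letting a crowded layer settle overnight would select concentrations for cells in a different state from the ones she will use.

Similar counts for control and knockdown would be a usable answer here, and a reproducible difference would also hold for these conditions. She should keep harvest timing consistent, compare each concentration with its serum-free background, and take forward those that give a clear, repeatable response.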